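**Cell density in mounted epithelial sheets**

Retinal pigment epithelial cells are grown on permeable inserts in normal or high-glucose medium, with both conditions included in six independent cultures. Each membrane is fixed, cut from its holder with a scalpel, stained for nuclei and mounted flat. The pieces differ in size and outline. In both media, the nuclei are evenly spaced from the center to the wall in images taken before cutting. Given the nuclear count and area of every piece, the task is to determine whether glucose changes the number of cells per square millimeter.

The standard calculation divides each count by the area of its own piece, and its weakness is that pieces with different outlines may represent different regions. This matters when density varies with position. In a rat retina, for example, the edge holds far fewer cells per unit area than the center, so trimming it raises the apparent density. Such specimens must be aligned on the optic disc and compared over the territory they all retain.

These monolayers, however, are equally dense from center to wall. The scalpel removes cells and area in the same proportion, leaving their ratio unchanged. The standard calculation is therefore correct, and cropping the pieces to a shared outline would only discard usable cells.

Calculate nuclei per square millimeter over each whole piece, and average any replicate inserts within a culture and condition. Subtract the normal-glucose value from the high-glucose value for each culture. Report the mean of the six differences with its confidence interval, using a paired t-test if a test is wanted. Raw counts are unsuitable because they depend on the size of the piece.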